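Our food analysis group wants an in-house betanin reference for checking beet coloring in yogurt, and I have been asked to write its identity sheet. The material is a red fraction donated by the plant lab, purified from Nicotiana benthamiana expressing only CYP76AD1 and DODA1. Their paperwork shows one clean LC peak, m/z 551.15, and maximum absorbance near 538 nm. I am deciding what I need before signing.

Betanin and gomphrenin I share this mass and absorbance but separate on C18. These leaves received no glucosyltransferase, so I actually expect gomphrenin I, probably from a host enzyme glucosylating betanidin at position 6 instead of 5. That expectation has only slim support, so I'll check the vial. I'll obtain independent standards of both, confirm that they resolve, and compare retention times. Then I'll spike each separately and see which leaves one larger, unsplit peak. Until then, this cannot serve as our betanin reference.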